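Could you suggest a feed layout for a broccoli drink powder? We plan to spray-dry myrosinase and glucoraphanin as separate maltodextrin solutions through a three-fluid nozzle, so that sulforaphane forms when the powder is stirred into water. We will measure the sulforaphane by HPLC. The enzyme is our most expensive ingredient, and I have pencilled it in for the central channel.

Start with glucoraphanin in the centre and myrosinase around it. With garlic's alliinase and alliin, dried in maltodextrin at equal flows, a central enzyme feed gives over a fifth less product than the reverse. Usable substrate goes missing, so adding enzyme afterwards recovers nothing.

That advantage is unproven for your pair, so compare your sulforaphane with the theoretical yield. If it is low, add fresh myrosinase, which helps only if unconverted substrate remains. Make the first batch with the enzyme outside and both pumps at 2.5 mL/min.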